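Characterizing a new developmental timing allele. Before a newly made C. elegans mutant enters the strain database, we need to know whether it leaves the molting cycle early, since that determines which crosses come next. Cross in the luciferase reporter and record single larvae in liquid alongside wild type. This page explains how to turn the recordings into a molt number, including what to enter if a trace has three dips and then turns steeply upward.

1. Number molts by order within each trace, because mutant stages can lengthen. For clean dips with no unexplained rise, simply count.

2. Record a rise that replaces a dip as a suspected defective molt. In lin-28; lin-46 double mutants in liquid, such a rise at the fourth molt accompanies failed pharyngeal cuticle shedding, so counting only dips could wrongly suggest an early exit. The link is established only in that case, and a new allele needs its own check.

3. Stop the run after the rise and recover the animals from their wells, matched to their traces. Do not substitute agar-grown worms, because the defect appears specific to liquid, albeit on thin evidence.

4. Examine heads by differential interference contrast for attached mouth cuticle or a torn pharynx. Score vulvas too, because bursting also raises the signal. Compare with normally dipping mutants from the same plate, or wild type if there are none.

5. Enter completed and attempted molts separately, with culture conditions. If shedding failure is confirmed, register three completed molts and a defective fourth, and plan the crosses on that basis.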